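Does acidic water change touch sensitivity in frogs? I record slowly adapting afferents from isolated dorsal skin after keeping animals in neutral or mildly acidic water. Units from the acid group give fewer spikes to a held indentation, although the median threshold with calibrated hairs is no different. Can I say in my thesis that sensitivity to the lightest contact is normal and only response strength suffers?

Most people would first run a rank test on the hair thresholds and perhaps add more frogs. Neither removes the rounding. Each hair typically exerts 1.5 to 2.5 times the force of the one before, so a unit can need 50% more force and still get the same score. A higher threshold could also explain your missing spikes.

Put a feedback-controlled probe on each unit's most sensitive spot and increase force continuously. Try 0 to 100 mN in 10 seconds, reducing the range and rate if your units fire almost at once. Then use one tip and rate throughout. Threshold is the force at the first evoked spike, and units that stay silent count as above the maximum.

Report the acid-to-neutral ratio with a confidence interval, and say "normal" only if it excludes a biologically relevant change. Support for the ramp's greater sensitivity is indirect, so try both methods on the same units, without pooling the values.

For now, your thesis can say that firing decreased and hairs detected no threshold change, although one remains possible.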